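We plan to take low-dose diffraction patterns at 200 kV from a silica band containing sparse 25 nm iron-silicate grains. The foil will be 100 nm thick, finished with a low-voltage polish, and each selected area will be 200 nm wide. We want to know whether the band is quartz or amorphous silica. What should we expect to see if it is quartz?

Milling damage could make a crystal look glassy, but your gentle polish should confine it to thin surface layers. You may also have one lattice enclosed in another, in which case the larger dominates and electrons diffracted by both add stray spots. Quartz does this to enclosed greenalite, so anyone identifying those grains should first let the beam amorphize the quartz, which succumbs faster, and then seek the 7.2 Å and roughly 23 Å spacings.

Your question, though, concerns the host. Stray spots may well appear, but they can't conceal a strong quartz pattern, and sparse inclusions can't create one from amorphous silica.

Go ahead at low dose. Expect quartz to give sharp spots, including 4.26 and 3.34 Å at suitable tilts, wherever you sample the band. Amorphous silica would give a diffuse halo near 4 Å from the first exposure.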